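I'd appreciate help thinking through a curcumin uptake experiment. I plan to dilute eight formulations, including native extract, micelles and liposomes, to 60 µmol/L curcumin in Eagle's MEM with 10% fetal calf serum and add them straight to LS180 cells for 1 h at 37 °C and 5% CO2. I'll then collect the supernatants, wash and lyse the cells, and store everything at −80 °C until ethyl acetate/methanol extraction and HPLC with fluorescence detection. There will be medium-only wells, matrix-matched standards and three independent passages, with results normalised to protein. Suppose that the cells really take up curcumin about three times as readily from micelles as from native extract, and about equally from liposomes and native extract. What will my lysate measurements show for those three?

With equal starting concentrations and exposure times, lysate curcumin should follow uptake. Curcumin is unstable near neutral pH, so it is worth asking whether micelles or liposomes could look better simply by protecting it. The very rapid breakdown, over minutes, occurs in protein-free buffer or serum-free medium. Your medium contains 10% serum, whose albumin binds and stabilises curcumin, and you add it straight to the cells for only an hour. As a rough estimate, losses would be 10 to 20% or less by the end, and about half that averaged over the exposure. Even complete protection by one formulation would therefore shift the comparison by only around a tenth, far too little to create or hide a threefold difference.

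Your lysates should show about three times as much curcumin per milligram of protein with micelles as with native extract, while liposomes and native extract should be about equal. Expect roughly 3:1:1 for micelles, liposomes and native extract, with some scatter between passages and no curcumin peak in the medium-only wells.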